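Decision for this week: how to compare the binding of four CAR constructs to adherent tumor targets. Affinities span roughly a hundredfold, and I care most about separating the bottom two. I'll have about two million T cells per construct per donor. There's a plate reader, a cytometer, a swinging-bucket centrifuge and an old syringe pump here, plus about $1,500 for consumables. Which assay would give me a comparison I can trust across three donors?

I'd use a centrifugal detachment assay, which is cheap, uses few cells and applies the same force to every construct.

1. Grow confluent targets in black 96-well plates, including antigen-negative targets.
2. Measure CAR expression by cytometry, then equalize the percentage positive with untransduced cells. Record brightness too, since receptor density affects avidity.
3. Label T cells with 1 µM calcein AM and add 50,000 per well. Triplicates at four forces on both targets use 1.2 million per construct. Include untransduced controls.
4. Spin gently into contact, incubate for 10 minutes at 37°C and read fluorescence.
5. Fill wells completely, seal without bubbles and spin inverted for five minutes, trying 20, 80, 200 and 500 g on separate plates.
6. Drain, restore the original volume and reread to get the fraction retained.

Pilot the bottom two first, since they will probably separate best at low force, and check that the monolayer survives. Then fix the settings, put every construct on each plate and compare within donors, treating donor as the replicate.

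If the weak pair sits at background, try longer contact or targets with more antigen. If both saturate, use less antigen. Cytometric conjugate counting is the fallback if monolayers peel. The syringe pump with commercial channel slides is worthwhile only if you need defined shear.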